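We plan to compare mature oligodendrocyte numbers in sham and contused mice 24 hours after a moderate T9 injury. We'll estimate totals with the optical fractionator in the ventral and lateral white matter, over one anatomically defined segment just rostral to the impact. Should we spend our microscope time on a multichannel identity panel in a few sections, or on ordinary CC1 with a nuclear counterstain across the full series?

Best answer: People will warn that swelling dilutes cell density, but you are estimating totals within anatomical boundaries, so that doesn't apply.

What made me pause was relying on one marker after an injury. Altered tissue can display a familiar marker on unfamiliar cells, inflating the count. With CC1, grey matter neurons near a contusion can become positive by 24 hours, despite clean staining in shams. A grey matter count could therefore hide oligodendrocyte loss unless the cells were independently identified.

For that to affect you, those neuronal cell bodies would have to lie inside your counting frames. Yours are all in white matter, where CC1 remains usable at this stage after contusion. The larger panel would cost you sampling precision to solve a problem in tissue you aren't counting. Go with CC1 and the counterstain across the full series.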